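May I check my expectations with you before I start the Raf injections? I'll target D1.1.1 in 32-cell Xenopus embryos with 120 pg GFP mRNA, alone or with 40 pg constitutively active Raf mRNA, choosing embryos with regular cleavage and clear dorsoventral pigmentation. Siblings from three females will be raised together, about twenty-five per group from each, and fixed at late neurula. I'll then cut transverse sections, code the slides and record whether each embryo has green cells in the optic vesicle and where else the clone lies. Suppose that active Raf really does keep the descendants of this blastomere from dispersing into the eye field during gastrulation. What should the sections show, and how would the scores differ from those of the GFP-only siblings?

It helps to follow an injected cell forward. It starts translating both mRNAs during cleavage, and its daughters inherit GFP along with elevated MAP kinase signalling. During gastrulation, normal D1.1.1 descendants spread from near the dorsal midline and mingle with their neighbours, many entering the eye field. Under your hypothesis, the Raf cells miss that movement. Even if Raf activity later fades, they are unlikely to make up the journey, and GFP is stable enough to mark them at late neurula.

An optic vesicle could also lack green cells because they died or divided slowly. However, D1.1.1 is a major source of retina, so emptying the vesicle would require losing nearly all that part of the clone. Modest slowing would leave fewer, larger green cells there, which you would still score as positive. Extensive death should leave a sparse clone with fragments or shed cells. Neither seems likely to dominate at this dose, and recording where the rest of the clone lies should expose either one.

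Raf can also push animal cells towards mesoderm, so some descendants may change identity as well as position. That would not alter your predicted score, although these sections alone could not establish that movement was affected first.

Your design should therefore show the effect. Nearly all GFP-only embryos should have green cells in the optic vesicle, mainly on the injected side, with others scattered through the ventral forebrain and along the ventral neural midline, and some in dorsal mesoderm. Raf embryos should have a substantial, more compact clone of intact cells near the midline, in ventral neural tissue and possibly the underlying mesoderm, with few or none in the vesicle. The fraction scored positive should fall clearly in all three clutches, though probably not to zero, since uneven mRNA inheritance lets some cells escape. The vesicle itself may still form from unlabelled cells.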